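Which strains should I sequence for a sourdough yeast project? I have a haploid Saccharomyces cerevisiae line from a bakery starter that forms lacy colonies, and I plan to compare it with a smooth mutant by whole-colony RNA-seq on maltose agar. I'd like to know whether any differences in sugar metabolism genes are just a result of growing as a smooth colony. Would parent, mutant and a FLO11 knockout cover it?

Add a CIS3 knockout, and test it before you pay for libraries.

In the fluffy strain F45, knocking out either gene gives smooth colonies. However, cis3Δ stays near the parent in expression, while flo11Δ departs widely, with TEC1, MGA1 and FLO10 all turned down. Using only flo11Δ makes smoothness look responsible for changes it cannot produce by itself. This is known from bulk RNA of F45 on glucose YPD, and you are changing both strain and sugar, so you need a pilot.

1. Construct two independent isolates of each knockout in your lacy parent.
2. Grow them with the parent and mutant on your maltose plates, to the age you intend to harvest, and see whether they are smooth.
3. Do replicated RT-qPCR on FLO11, TEC1, MGA1, FLO10 and your sugar genes.
4. Replace cis3Δ with another smooth control if it remains lacy or loses most of its FLO11 RNA. A drop of roughly a quarter is normal for it in F45.
5. If both knockouts are smooth but their expression differs, try the more parent-like one first as the basis of your estimate. If they match, either works for those genes. Keep both for sequencing, since the pilot covers only a few transcripts.
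6. Sequence replicate whole colonies and compute fold changes against parent grown in the same batch. If your mutant carries an extra chromosome, you can omit it from normalization and halve its expression values.
7. Compare the sizes of the mutant's strongest changes across strains. Overall correlations can conceal the difference between controls.
8. Call changes with similar size and direction in every smooth strain candidate smoothness effects. Describe those shared only with flo11Δ as reproduced by FLO11 deletion.

The pilot won't tell you why the knockouts differ. Signaling feedback and altered cell packing are both possible, and with the latter, cis3Δ could underplay internal colony structure. Frame your conclusion around visible smoothness, and start building both knockouts.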